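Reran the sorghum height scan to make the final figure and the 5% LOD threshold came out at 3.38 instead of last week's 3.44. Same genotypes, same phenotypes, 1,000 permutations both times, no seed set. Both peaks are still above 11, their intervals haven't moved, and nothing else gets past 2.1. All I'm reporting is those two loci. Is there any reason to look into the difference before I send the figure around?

No, send it. Permutation thresholds are estimated from random shuffles, and a difference of 0.06 is ordinary with 1,000 permutations. Both thresholds give the same two loci. Just make sure the line, legend and methods quote the same value, and set a seed and save the permutation results so it stays put next time you redraw.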